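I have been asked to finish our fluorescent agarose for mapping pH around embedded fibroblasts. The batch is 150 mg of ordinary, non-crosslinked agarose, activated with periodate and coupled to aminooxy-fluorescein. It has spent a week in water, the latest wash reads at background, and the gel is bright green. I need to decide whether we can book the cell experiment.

That reading only describes the water. Agarose releases dye so slowly that perhaps half my signal could still be unbound, free to blur the maps and reach the cells. Another week might not fix that, so I will dissolve the polymer.

Working away from light with solvent-resistant filters, I will drain it and rinse with 100 mL water, 150 mL acetone and 5 mL DMSO. It must then dissolve completely in 20 mL DMSO, which takes about 90 minutes. I will add acetone until precipitation stops, filter, rinse with 100 mL acetone and soak overnight in 200 mL acetone. After filtering and rinsing with 50 mL water and 100 mL acetone, I will air-dry it for two days.

My real test is fluorescence recovery after photobleaching. In a recast 1.5% gel, I will bleach several 10 µm spots, watching each for 500 seconds and one for 1–2 hours. The share of lost brightness that returns estimates the mobile fraction. A reserved water-washed piece will be my positive control. If the purified gel recovers, I will repeat the purification before booking anything.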